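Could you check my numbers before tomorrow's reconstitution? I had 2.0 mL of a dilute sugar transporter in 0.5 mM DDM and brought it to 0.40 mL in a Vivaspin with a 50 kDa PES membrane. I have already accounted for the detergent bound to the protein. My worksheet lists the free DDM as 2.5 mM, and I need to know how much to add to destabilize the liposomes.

Budget for about 0.5 mM free DDM, or your addition will fall short. Although its micelles weigh roughly 70 kDa, dilute DDM crosses this device almost freely. Micelle mass does not predict retention, and 50 kDa cellulose or 30 kDa PES would accumulate it.

Use final = initial × [1 + cf × (n − 1)], with fold concentration n = 5 and retention factor cf near zero. That leaves 0.20 µmol free to count toward your target. The factor is provisional, so spin buffer identically and assay it, and ideally assay your sample too.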